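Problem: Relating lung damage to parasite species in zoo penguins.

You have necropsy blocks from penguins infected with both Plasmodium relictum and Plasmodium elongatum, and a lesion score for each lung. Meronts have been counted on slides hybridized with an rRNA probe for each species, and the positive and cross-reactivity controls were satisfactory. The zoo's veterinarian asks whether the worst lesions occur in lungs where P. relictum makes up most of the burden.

Most people would first plot lesion score against the P. relictum count divided by the sum of both counts. However, probes with good controls can still overlook meronts in co-infected tissue, and by different amounts in different birds. That could create a trend or conceal one. Obtain an independent total for every lung before plotting anything.

1. Take four consecutive thin sections per block, for the P. relictum probe, a genus-wide probe, the P. elongatum probe, and haematoxylin and eosin. The genus slide matters most, and checking a subset of birds is insufficient.

2. Treat several single infections of each species identically. Each probe's meront density divided by the genus density estimates its relative sensitivity.

3. Count meronts per unit area in matching regions, ignoring blood stages, which sit inside vessels and are no bigger than blood cells. Record A for P. relictum, B for P. elongatum and G for the genus.

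4. Report A/G, B/G and the unassigned fraction, 1 − (A + B)/G. Gauge sampling variation from repeated genus sections.

5. Where A + B agrees with G within that variation, use A/(A + B). Where it is clearly higher, investigate cross-hybridization or faint genus staining.

6. Where it is lower, plot the share as an interval from A/G to 1 − B/G, allowing additionally for sampling error. Classify a lung as mostly P. relictum only if the lower end clearly exceeds half.

7. Never allocate unassigned meronts proportionally. Divide by control sensitivities only if they are stable across specimens and the corrected sum matches G. Otherwise, keep the intervals and consider probing another rRNA region.

If the lesion trend depends on where shares fall within their intervals, tell the veterinarian it is unresolved. These calculations have not been validated, and the intervals fail with a third species or unequal detection by the genus probe. Lungs lacking a genus slide support detection only.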